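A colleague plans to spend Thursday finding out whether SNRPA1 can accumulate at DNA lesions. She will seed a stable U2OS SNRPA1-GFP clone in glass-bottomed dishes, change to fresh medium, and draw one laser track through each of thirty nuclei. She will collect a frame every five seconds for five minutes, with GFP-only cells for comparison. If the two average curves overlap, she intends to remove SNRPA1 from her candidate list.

The decision rule needs changing, because those curves are likely to overlap even though the fusion can be recruited. Stable SNRPA1-GFP forms little or no stripe in untreated U2OS cells. It does form one when transcription or splicing is inhibited, so her time is better spent on extra conditions than on extra nuclei.

1. Prepare matched dishes with vehicle, 50 μM DRB or 100 nM spliceostatin A, and treat the GFP-only cells likewise. This is the essential change. She might expect DRB, a transcription inhibitor, to weaken the stripe, but it does the opposite.
2. Pretreat for at least an hour, staggering the dishes so that none runs much longer. Prolonged DRB reduces RAD51, and two days of spliceostatin A raises the damage marker γH2AX.
3. Record every nucleus's brightness before irradiation. Use the same laser settings throughout, and begin the movie immediately after damage.
4. Subtract background and calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)].
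5. Apply that calculation to undamaged regions to gauge the noise. A rise above one that exceeds this noise is recruitment, and a corresponding fall is exclusion. GFP alone is not recruited.
6. Should all the dishes stay flat, stain for γH2AX to confirm that the laser caused damage, and correct the irradiation if it did not. Then express SNRPA1-GFP transiently at roughly two to four times the clone's level, which gives a stripe without drugs.

She should expect a weak or absent response in vehicle and a stripe with either inhibitor. That would show that the fusion can accumulate, while leaving open whether endogenous SNRPA1 normally does so. A report of no detectable recruitment would require confirmed damage and flat traces in every condition, including transient expression. If the stripe appears only in the drug-treated dishes, she should record it as inhibitor-dependent and keep SNRPA1 on her list.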